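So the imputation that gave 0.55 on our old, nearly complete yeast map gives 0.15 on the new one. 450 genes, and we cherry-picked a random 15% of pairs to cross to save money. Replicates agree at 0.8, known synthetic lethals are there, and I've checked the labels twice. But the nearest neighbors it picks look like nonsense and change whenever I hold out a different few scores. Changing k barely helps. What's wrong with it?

Your measurements are most likely too thinly scattered for nearest-neighbor imputation, and the scores themselves sound fine. Finding similar genes requires shared measured partners, and with random pairs these shrink with the square of coverage. At 15% coverage, each gene has about 67 measured partners, but two genes share only about 10 (450 times 0.15 squared). Correlations based on 10 points have a chance spread of roughly 0.33, so among 449 candidates the best matches are mostly flukes. That explains both the unstable neighbors and why changing k does little.

When half or more of a map goes unmeasured, crossing even a randomly chosen panel against every gene can impute better than scattering. The same budget would have bought about 35 partners shared by all genes, though a panel may not win for every map or method.

To check, randomly mask your old map down to about 10 shared partners per gene pair and rerun the same pipeline several times. If performance falls to around 0.15, you have your explanation. Then keep the same number of scores as complete profiles for a random panel, and see whether prediction improves. The old map is also a test bed for these fixes.

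1. Try a model that uses all the observations together, such as regularized low-rank matrix completion with softImpute. Start with ranks of 2 to 10, tune the penalty by cross-validation, and hide both orientations of each test pair. Compare it against a baseline of gene means, and expect a modest gain at this coverage.

2. Bring in outside information. Define neighbors from your old map where genes overlap, or from the published global yeast profiles at TheCellMap, supplemented by complex membership. This is probably your best option without new crosses. If you keep any similarities from the new map, shrink them toward zero when overlap is small.

3. If the masking test favors it, spend any further money on a shared panel of queries. Crossing 40 to 50 diverse, interaction-rich genes against all 450 takes roughly 15,000 to 18,000 additional pairs, about what you have already measured, and gives every gene pair at least 40 to 50 common partners. Simulate panel sizes on the old map first, since 20 to 30 well-chosen queries may be enough. Hold out some existing pairs outside the panel for validation.

If none of these validates well, analyze only measured scores and average them within and between known complexes, which tolerates sparse sampling much better. Avoid clustering on the current imputed values, because they can create convincing but false modules.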